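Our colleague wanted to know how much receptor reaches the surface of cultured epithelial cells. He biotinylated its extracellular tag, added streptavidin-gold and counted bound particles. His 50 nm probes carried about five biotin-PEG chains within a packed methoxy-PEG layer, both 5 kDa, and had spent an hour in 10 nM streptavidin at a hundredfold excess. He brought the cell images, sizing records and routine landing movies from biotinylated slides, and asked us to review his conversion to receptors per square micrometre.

Rebuild the probes with 3 kDa methoxy-PEG around the 5 kDa tethers, and verify their activity before reporting any receptor density. His conversion treats every particle as able to bind, yet most probably lack streptavidin. Low counts could therefore reflect poor probes as easily as scarce receptors.

When tether and coat are equally long, a rare biotin spends much of its time inside the brush. Its association constant k may be only 10²–10³ M⁻¹s⁻¹. Putting his concentration and time into f = 1 − exp(−kCt) gives an occupancy of roughly 0.4–4%. The hundredfold ratio does not help, and normal sizing records offer no reassurance.

He should first feed the redesigned particles slowly into stirred streptavidin at 20, 200 and 2,000 nM and incubate for an hour. This order of addition keeps aggregation low. Should he have to retain the old coat, he should start in the micromolar range and also try longer incubations, which separate sluggish binding from lasting burial.

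Next, he should wash the old and new probes, bring them to one particle concentration and measure early landing rates on biotinylated slides, less the rate on a blocked slide. Landings must be much slower than transport allows, or good and poor probes will appear alike. The redesigned batch becomes his reference once extra protein no longer improves it.

He can then estimate proteins per probe as m = N × (rate/reference rate), with saturated loading N no greater than five. The share with no protein is exp(−m). Even a fifth of the reference rate would mean that more than a third are empty.

Finally, he should repeat the cell labelling with saturated probes. The loading estimate assumes that capture rises linearly with protein count and is not established for cell surfaces, so it cannot reliably correct his old images.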